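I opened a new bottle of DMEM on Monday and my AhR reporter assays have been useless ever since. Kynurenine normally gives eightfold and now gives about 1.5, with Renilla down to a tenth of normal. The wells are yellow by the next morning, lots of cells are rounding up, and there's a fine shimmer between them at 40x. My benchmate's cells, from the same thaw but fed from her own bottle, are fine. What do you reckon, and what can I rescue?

That's almost certainly bacterial contamination, with the new DMEM or something you added to it as the likeliest source. Overnight yellowing and shimmer between cells are classic, and the collapsed Renilla reflects dying cells.

To confirm, look at 400x under phase contrast for rods or cocci. Then incubate a few mL of your complete medium without cells at 37°C, alongside your benchmate's. Cloudiness within a day or two implicates your bottle, and testing your serum and other supplements separately in clean, antibiotic-free medium will show whether they brought it in. If everything stays clear, suspect your PBS, trypsin, transfection medium or kynurenine stock, the last especially if only dosed wells are affected.

I wouldn't try to rescue the cultures, since antibiotics tend to hide an infection. Bleach them, and discard the medium and any opened reagents used with it once you've taken test samples. Clean the hood, incubator, water tray and bath. Exclude all runs since Monday, because normalising to Renilla can't correct for this. Your earlier data, plasmid stocks and cells frozen before Monday should be fine.

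The quickest restart is a flask from your benchmate, or otherwise an earlier frozen vial given two passages to recover. Use fresh medium and supplements, and make fresh, filter-sterilised kynurenine, as its potency drifts with storage. Run a small vehicle versus kynurenine plate first, and resume once Renilla and induction are back near normal. Note the DMEM lot number before binning the bottle, in case another one does the same.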